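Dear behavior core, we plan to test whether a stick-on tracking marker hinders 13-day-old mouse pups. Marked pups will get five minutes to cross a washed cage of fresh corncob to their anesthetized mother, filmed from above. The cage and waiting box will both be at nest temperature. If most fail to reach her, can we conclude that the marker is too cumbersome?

Cold is the obvious explanation for sluggish pups, but you have warmed both places.

What concerns us is judging an ability with its customary cues absent, since responses that need a second signal then appear lost. In gut organoids, an effective stem cell enhancer can seem useless in settled cultures, probably because the activity that it sustains has faded. Your missing signal is nest odor, and you could reject a harmless marker.

Even unmarked pups may mostly freeze on entirely clean bedding, probably because it is strange to them, and their mother's scent won't overcome that. Please bring soiled bedding from each litter's cage. We'll mix 30 cc into 100 cc of clean corncob, lay it evenly and afresh for each pup, and run unmarked littermates too. Blame the marker only if they arrive and marked pups don't.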